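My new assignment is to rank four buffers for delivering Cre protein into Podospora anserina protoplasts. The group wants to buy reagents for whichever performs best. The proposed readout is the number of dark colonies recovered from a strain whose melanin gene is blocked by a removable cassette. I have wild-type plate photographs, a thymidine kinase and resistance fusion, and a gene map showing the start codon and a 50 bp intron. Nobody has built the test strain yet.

An excised allele still carries a scar, consisting of 34 bp of loxP and any cloning sequence outside the two sites. My ranking therefore depends on how well the gene tolerates it. In a short intron, it can leave colour weak and late even with the splice signals preserved. I would miss real excisants and might reject a useful buffer. The cassette can block pigment just as well from immediately upstream, where the scar can have very little effect, so that is my main decision.

1. I'll verify the start codon and have the homology arms meet about 7 bp before it, with nothing deleted. This separates promoter from coding sequence while keeping the bases beside the codon native.
2. I'll put directly repeated loxP sites around the fusion marker. Then I'll write out the post-excision allele, strip unnecessary cloning bases and orient the scar to avoid an extra start codon.
3. I'll purify a correctly targeted transformant and make sure it has lost its colour.
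4. I'll treat protoplasts with Cre and select on fluorodeoxyuridine. About 60 µg/L final is a starting point borrowed from another fungus, so I must check the dose. A sample without Cre will reveal background resistance.
5. I'll genotype using two flanking primers and one within the cassette, sized to resolve all three alleles. Wild-type length plus scar means excision. Plain wild-type length means leftover wild-type nuclei, and excised and cassette bands together suggest mixed nuclei.
6. I'll grow several confirmed excisants, the wild type and the blocked parent from equal inocula. Their colour onset and depth will set my scoring day and threshold.
7. Only then will I compare buffers, counting qualifying colonies per viable protoplast, with a control lacking Cre for each.

Step 6 is also my test of the site. The evidence for it is narrow, other labs have had mixed outcomes, and this gene could be sensitive upstream too.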